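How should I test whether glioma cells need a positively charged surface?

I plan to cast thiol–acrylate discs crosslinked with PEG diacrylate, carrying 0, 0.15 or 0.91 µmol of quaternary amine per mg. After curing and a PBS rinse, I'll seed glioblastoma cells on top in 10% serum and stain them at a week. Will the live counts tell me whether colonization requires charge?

You would probably conclude that charge is required when it isn't. Neutral discs that are only rinsed are colonized poorly, but after dialysis and ethanol disinfection they carry roughly ten times more live cells at a week, about matching highly charged discs. Nobody knows why.

Cast from sterile ingredients and halve each batch, including the neutral one. Leave one half as rinse-only. Dialyze the other half in water for several days, then give it 1 hour in 70% ethanol. Do both, since neither is established to work alone. Wash every disc three times in PBS, equilibrate in medium for 1 hour at 37°C, and seed them together with plastic controls. Record live cells, dead cells and shape on days 3 and 7.

The effect is known from one line on one gel family, so let your own counts decide. If the gap persists, report that it survives this treatment. If the neutral discs catch up, drop the claim that charge is required and compare formulations only after treatment.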